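If you put one plasma cell in a tiny open vial that captures antibody, you would expect the captured antibody to be that cell's own. But thousands of vials share liquid during loading, and antibody wanders among them even on ice. Non-secretors acquire a signal, unless you add something to intercept the strays.

The ingredients are quite general: a source releases something durable, fluid carries it, and a surface elsewhere holds on to it. That surface then looks like another source. See whether you can find those ingredients here.

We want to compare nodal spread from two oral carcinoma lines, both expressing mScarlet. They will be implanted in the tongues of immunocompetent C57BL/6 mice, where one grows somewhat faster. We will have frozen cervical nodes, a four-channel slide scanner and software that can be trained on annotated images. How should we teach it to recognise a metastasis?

The tumour releases reporter, and lymph delivers it. As for the capturing surface, follicular dendritic cells are known to accumulate tdTomato from mammary tumours, apparently as immune complexes, whether or not any cancer cells arrive. They are CD45-negative, so rejecting leukocytes does not reject them. We should suspect this with mScarlet too. Software taught that red means tumour could then invent metastases and blur the difference between our lines.

We can't simply add a blocker to weeks of drainage, so we must recognise the surface. Use the four channels for DAPI, mScarlet, CD21/35 and IgD, and check whether red signal follows CD21/35-bright networks within follicles. Annotate any that does for exclusion, along with macrophage puncta identified on adjacent sections. Train the tumour class only on intact, nucleated, reporter-filled cells, and collect each line's nodes at the same primary tumour size.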